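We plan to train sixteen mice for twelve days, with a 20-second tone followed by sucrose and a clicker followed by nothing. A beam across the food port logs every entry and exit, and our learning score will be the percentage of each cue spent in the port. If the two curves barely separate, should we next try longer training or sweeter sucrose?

Before either, consider that you are measuring learning in many individuals through one of its expressions. A test tuned to one version of its target returns a blank for the others. A database search can likewise miss a bacterial gene in every carrier of one species, probably because its reference copy is too different.

Your score recognises waiting, so a mouse that darts in promptly and leaves could pass for a nonlearner. Identically trained rats variously show discrimination in time, entries or latency, and can switch during training. I suspect mice do too. Plotting all three by cue for each mouse should tell you.

So rescore first. For every trial, calculate entries, percentage time, and 20 seconds minus first-entry latency, giving empty trials zeros. Z-score each measure within each mouse, pooling cues and days. Fit principal components separately to each animal, without cue labels, and orient the first toward stronger approach. Compare cues on that score, report all three raw measures beside it, and change the training only if they all stay unconvincing.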